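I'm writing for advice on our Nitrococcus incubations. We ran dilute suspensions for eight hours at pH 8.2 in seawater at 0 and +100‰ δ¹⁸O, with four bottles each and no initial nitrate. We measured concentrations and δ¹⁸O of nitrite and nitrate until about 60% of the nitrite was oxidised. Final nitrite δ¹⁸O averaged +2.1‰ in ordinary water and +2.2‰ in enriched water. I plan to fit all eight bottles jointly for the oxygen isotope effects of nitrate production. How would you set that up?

Data like yours arise as each new nitrate inherits two oxygen atoms from nitrite and gains one from water. Water oxygen can also enter nitrite beforehand through exchange. When cells make that exchange fast, flaws in its modelling can cause fitted effects to drift with the label, and several graded waters must be fitted separately before pooling.

Your final nitrite differs by just 0.1‰ between waters that are 100‰ apart. Only around a thousandth of its oxygen appears to have exchanged, so that problem is absent and your joint fit is appropriate.

1. Confirm that nitrate gained matches nitrite lost, and calculate the fraction of nitrite remaining, f, at each sampling.

2. Describe residual nitrite with δnitrite ≈ δinitial − εoxidation ln f. In this convention, positive effects are normal and negative ones are inverse.

3. Describe the nitrate forming at each moment as approximately ⅔δnitrite + ⅓δwater − E. The combined term is E = ⅔εoxidation + ⅓εwater, with εwater representing the effect of incorporating water oxygen. Use each bottle's measured water value.

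4. Your samples contain accumulated nitrate, so average that expression over all the nitrate produced up to each sampling time before comparing it with the measurements.

5. Fit the eight bottles together with shared isotope effects, weighting by analytical uncertainty and allowing either sign. Leave exchange at zero or at your measured abiotic rate.

6. Examine the residuals as usual. At matching f, nitrate from the two waters should differ by about 33‰, reflecting the one atom in three supplied by water.

7. Report E and both components, with intervals that treat bottles as the replicates. Expect εwater to be the least precise. If the fit is Bayesian, check how far each posterior has moved from its prior.

The two waters you already have are sufficient for this analysis.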